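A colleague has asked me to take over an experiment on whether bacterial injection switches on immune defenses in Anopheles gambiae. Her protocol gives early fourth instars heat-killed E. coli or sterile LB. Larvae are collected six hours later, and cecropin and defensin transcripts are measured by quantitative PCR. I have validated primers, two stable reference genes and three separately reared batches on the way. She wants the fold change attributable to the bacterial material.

Most people would simply inject the killed cells and compare them with broth, so I'll check whether anything argues against that. Killed E. coli can disappoint when larvae are injected and protection is measured in adults, apparently because the stimulus has to persist through metamorphosis. That explanation is tentative, but for such a question I would use live bacteria and add undegradable beads.

These animals are collected at six hours, still as larvae. Nothing has to last through pupation, and heated cells still carry the peptidoglycan that insect immune receptors recognize. Killed cells also give me a dose that cannot multiply. I'll follow her protocol.

1. I'll grow laboratory E. coli overnight in LB at 37°C and adjust it to an OD600 of about 5. Plating dilutions before heating will tell me the equivalent dose.
2. I'll heat it at 95°C for 10 minutes, cool it, and plate a sample to confirm that nothing grows.
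3. I'll assign larvae at random to killed cells, sterile LB or no injection, delivering 69 nL into the mesothorax and staggering the work to keep timing equal.
4. At six hours, I'll freeze pools of ten living larvae per group and record any deaths. I'll repeat this with each batch.
5. I'll extract RNA, treat it with DNase, make cDNA and run the assays with no-template and no-reverse-transcriptase controls.
6. I'll subtract the mean reference Ct from each target Ct to obtain ΔCt, then subtract the matching LB value to obtain ΔΔCt. With efficiencies near 100%, fold change is 2^(−ΔΔCt). I'll test the ΔCt values with batch as a block.

The comparison of LB with untouched larvae will show what the injection itself contributes. The comparison of killed cells with LB answers her question, and I'll report it as an acute larval response.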